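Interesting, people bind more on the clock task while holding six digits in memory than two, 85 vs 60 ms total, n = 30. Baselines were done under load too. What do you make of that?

My best bet is that load changes how people report or time the events, rather than making them feel more agency. First check whether six digits makes them occasionally report the wrong event. That moves each mean inward by roughly the error rate times the delay, so at 250 ms, slips on an extra 5% of trials would give your whole 25 ms. Loaded baselines can't remove this, as they contain only one event.

Binding also behaves partly like cue combination: the less precisely an event is timed, the more it is pulled towards its partner. Six digits could blur the timing of the tone, and loaded baselines would remove a general bias but leave that extra pull intact.

I'd hold the result lightly, though, as 25 ms with 30 people only reaches significance if the standard deviation of the paired differences is below about 67 ms.

Split the total into action and tone shifts, then check these in your existing data:

- Look for reports near the other event, but don't trim them, since they may be real, intermittent binding. Fit each person's trials at each load with false-report mixture, no-shift and causal-inference models. Compare by AIC, simulating to check that your trial counts can separate them. See whether the error rate rises with load, and whether the effect survives without people best fitted by false reports.

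- Compare trial-to-trial variability in the baselines. The precision account predicts that the event whose shift grew also became noisier relative to the other. If both became equally noisy, simple cue combination doesn't explain it.

- See whether the baseline or the operant means moved. A tone alone is unpredictable, so load may delay its registration more than that of a self-produced tone. That would inflate binding through the baseline alone.

- Look at press times and recall accuracy. People holding six digits may press sooner to get to the recall, making the retention period shorter than in tone-only trials. Check whether the effect survives with correct-recall trials only and waiting time as a covariate.

- Plot the individual differences. Load produces occasional wild clock readings, so repeat the analysis with medians.

For the next run, I'd use zero, two and six digits, match baseline tone onsets to each person's press times, and collect agency ratings after each block. About 50 people gives 80% power for a standardised paired effect of 0.4. Adding a condition in which a cue predicts the tone by 250 ms without any press would be a telling control. If load increases the shift there too, you have a general timing or reporting effect that doesn't depend on acting.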